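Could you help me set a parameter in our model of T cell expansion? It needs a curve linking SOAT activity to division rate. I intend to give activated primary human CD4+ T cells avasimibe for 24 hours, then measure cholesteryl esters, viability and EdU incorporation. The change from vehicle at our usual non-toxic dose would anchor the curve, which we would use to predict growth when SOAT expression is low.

Your anchor comes entirely from avasimibe, in the very cells where it also suppresses glucosylceramide synthase (GCS). By your harvest, plasma membrane hexosylceramide will be well down and ceramide up. The model would assign any resulting growth change to SOAT and carry that error into its predictions.

1. Titrate pactimibe to a non-toxic dose that matches avasimibe's ester reduction. It inhibits SOAT in these cells with no detectable effect on GCS.
2. Measure EdU in sister cultures given vehicle, avasimibe, pactimibe or the selective GCS inhibitor eliglustat. GCS knockout also serves, but PDMP's other actions make it inadequate alone.
3. Quantify esters and both membrane sphingolipids in each culture, confirming that pactimibe leaves the sphingolipids at baseline.
4. Compare the responses before fitting. If only eliglustat reproduces avasimibe's effect, favour GCS and keep that effect out of the SOAT term. If both comparators do, allow for a separate GCS contribution and estimate the SOAT term from pactimibe. If only pactimibe does, keep your model's structure and anchor the curve on the pactimibe data.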